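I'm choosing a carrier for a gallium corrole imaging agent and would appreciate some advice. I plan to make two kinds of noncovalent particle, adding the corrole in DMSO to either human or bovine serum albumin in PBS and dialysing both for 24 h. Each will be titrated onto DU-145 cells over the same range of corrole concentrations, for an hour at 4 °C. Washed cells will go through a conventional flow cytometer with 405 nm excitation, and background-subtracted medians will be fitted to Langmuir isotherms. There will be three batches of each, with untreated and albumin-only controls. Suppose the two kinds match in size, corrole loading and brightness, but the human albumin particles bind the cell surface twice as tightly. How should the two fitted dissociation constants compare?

The comparison depends on whether anything besides affinity changes the shape of one curve more than the other. Matched size and loading mean that a given corrole concentration represents the same particle concentration in both preparations, so that conversion cancels in the ratio. Brightness scales the plateau without moving the midpoint.

Whole-cell fluorescence would also count any corrole that got inside. However, endocytosis is largely arrested at 4 °C, so appreciable entry would require dye to leave the carrier and cross the membrane passively. Albumin holds corroles tightly, cold slows transfer, and dialysis removes DMSO and much of any freely diffusing dye. Leakage would add a roughly linear component that would not necessarily cancel, but it would have to be a substantial share of the signal near half-saturation to hide a twofold difference. That seems unlikely in one cold hour.

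Washing could also strip more of the weaker binder. Losing a constant fraction at each concentration lowers its plateau while leaving its dissociation constant unchanged, so quick, cold washes and separately fitted plateaus should handle this.

You should expect the human albumin particles to give a dissociation constant about half that of the bovine particles, provided the titration approaches saturation and the particles remain in excess over binding sites. Report both as apparent constants in corrole concentration units, since each particle carries many corroles and may make several contacts with the cell.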